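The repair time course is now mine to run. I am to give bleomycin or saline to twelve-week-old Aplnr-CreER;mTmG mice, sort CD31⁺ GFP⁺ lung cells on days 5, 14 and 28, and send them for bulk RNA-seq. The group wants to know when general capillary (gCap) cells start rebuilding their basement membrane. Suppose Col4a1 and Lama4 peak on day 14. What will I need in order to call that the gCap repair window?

I need to know which vessels produce the peak. With this driver, about 96% of labeled cells in lung sections lie in capillaries, and the rest lie in arteries and veins, including large ones. It is probably active in the arterioles and venules next to the capillary bed too. All of these labeled cells qualify for my gate, so vigorous remodeling in veins could look like a modest capillary response.

I can't quote that tissue percentage as my sort purity. Nor can I lean on Gpihbp1 or Npr3, because labeled venous cells express both.

My first job, then, is to set aside a lobe for sections from each group at each time point. I'll detect Col4a1 and Lama4 RNA alongside GFP, pick out veins and arteries by anatomy together with Slc6a2 and αSMA, and score each vessel class separately. This is the evidence that the claim will rest on.

Second, I'll pilot CD157⁻ and Kit-high gates on sham and injured lungs. They are only candidates, so I have to validate purity and yield. I'll count the recovered cells and compare kept and rejected fractions for arterial and venous identity. Kit-high may throw away activated gCap cells, which are the very cells I want. I'll keep a gate only if it cuts carryover while sparing them.

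Third, if neither gate passes, I'll request single-cell sequencing for the key time points. It costs more, but it separates these populations even after injury. I would deplete CD45⁺ cells from dissociated lung, sequence, cluster and map the reporter transcript, identify veins by Bst1, Slc6a2 and Amigo2 together, and analyze the labeled gCap cells alone.

I'll book the histology and the gating pilot now, and enter the CD31⁺ GFP⁺ samples as gCap-enriched Aplnr-lineage endothelium. The gCap repair window I report will be the period when those transcripts rise in labeled capillaries.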